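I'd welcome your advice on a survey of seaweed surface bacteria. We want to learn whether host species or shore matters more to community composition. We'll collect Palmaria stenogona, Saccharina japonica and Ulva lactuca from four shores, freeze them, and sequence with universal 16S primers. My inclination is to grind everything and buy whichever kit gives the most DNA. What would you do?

I would choose by usable bacterial reads. With your frozen Palmaria and kelp, grinding or swabbing sends a greater fraction of reads to chloroplasts than washing does, so accept the smaller yield of a wash.

Agitate 1.5–5 g in phosphate-buffered saline plus 1% BFR Peroxyvir biofilm remover at 180 rpm for two hours at 25 °C. Spin off debris for 15 minutes at 300 × g, then spin the supernatant for 10 minutes at 10,000 × g and 4 °C. Extract that pellet.

GeneJET Genomic is the normal starting kit, but kelp does best with QIAamp Fast DNA Stool. You'll hardly detect the DNA, yet it sequences well, unlike most richer kelp extracts. Since you're comparing hosts, try QIAamp on all three. Check amplification neat, at 1:10 and at 1:100, and sequence a reagent blank.

For Ulva, expect no clear chloroplast benefit over grinding, and first sequence triplicates both ways. Preparation shifts some bacterial proportions, so mixing methods would confound your host comparison. Provided the Ulva washes give enough bacterial reads, wash all three species.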